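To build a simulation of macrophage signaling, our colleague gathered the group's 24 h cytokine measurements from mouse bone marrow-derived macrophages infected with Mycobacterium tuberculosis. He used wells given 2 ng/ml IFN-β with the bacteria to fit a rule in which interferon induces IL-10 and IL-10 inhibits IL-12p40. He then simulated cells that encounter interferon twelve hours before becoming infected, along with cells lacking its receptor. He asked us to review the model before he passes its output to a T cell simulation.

Fit pretreatment, simultaneous addition and receptor deletion separately before passing anything on. The present rule probably gets both extrapolations backward. Cells exposed 8–12 h before infection can secrete more p40 and somewhat more TNF-α despite extra IL-10, which the model cannot reproduce. It also predicts more p40 without the receptor, whereas such cells make less when no IFN-γ is supplied.

To obtain the missing inputs, apply IFN-β 12, 8, 4, 2 and 0 h ahead of a common infection, with uniform washout and one harvest. Measure p40, TNF-α, IL-10 and IL-1β, and express each as a ratio to matched infection-only wells. Verify that the zero-hour condition suppresses p40, then fit the ratios against lead time across independent runs. Calibrate the knockout from its own comparison with wild-type cells.

Mark the enhancement as provisional until those runs confirm it, since its support comes from a narrow set of culture conditions. Finally, give the T cell simulation measured IL-12p70, because p40 can climb while the bioactive cytokine remains scarce.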